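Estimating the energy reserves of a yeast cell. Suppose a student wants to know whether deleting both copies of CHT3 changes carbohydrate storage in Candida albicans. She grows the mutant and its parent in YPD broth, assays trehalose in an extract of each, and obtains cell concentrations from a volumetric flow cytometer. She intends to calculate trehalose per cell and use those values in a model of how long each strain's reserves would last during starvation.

The prediction can be no better than the count beneath it. In YPD broth, cells lacking Cht3 remain attached, and each cluster is recorded once. If m is the mean number of cell bodies per particle, trehalose per event is about m times trehalose per cell. Clusters of three would thus triple the apparent reserve with no change in metabolism.

The student should repeat both measurements on cells grown under conditions that let them separate. She streaks each strain on Winge agar (0.3% yeast extract, 0.2% glucose and 2% agar, w/v), incubates for 24 hours at 30°C, and restreaks on fresh agar for 14 hours at the same temperature. She then washes the cells directly into PBS, without any liquid subculture, and takes the count and the extract from that one suspension.

Normal separation on these plates rests on limited evidence, so she should score a few hundred particles per strain and confirm that m is similar. Her model will then describe plate-grown cells, and she must state the medium and growth phase alongside its predictions.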